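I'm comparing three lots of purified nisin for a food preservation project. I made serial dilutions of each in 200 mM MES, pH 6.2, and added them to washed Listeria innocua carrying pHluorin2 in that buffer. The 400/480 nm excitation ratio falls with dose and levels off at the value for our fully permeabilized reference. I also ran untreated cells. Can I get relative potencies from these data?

Yes, use the ratios directly. They can mislead when acidic spent medium loaded with lactate obliterates the two pHluorin2 peaks, but you added purified peptide in assay buffer, which brings no such acid load.

Set untreated cells to 100% intact and the permeabilized reference to 0%, and scale each ratio linearly between them. Fit percent intact against log concentration for each lot and find the concentration giving 50%. Divide your benchmark lot's value by each other lot's value to obtain its relative potency against this strain.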